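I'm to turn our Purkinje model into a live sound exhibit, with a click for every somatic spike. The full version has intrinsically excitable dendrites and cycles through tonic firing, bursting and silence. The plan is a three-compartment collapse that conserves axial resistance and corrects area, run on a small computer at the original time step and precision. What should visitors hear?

Numerical error on cheap hardware is the obvious worry, but the step and precision are unchanged. What does change is the spacing of two interacting spike sources. Collapse pulls them together, whatever the area correction, and behaviour that relies on their separation can disappear.

Here tonic firing lasts only while potassium current holds back dendritic calcium spikes, and a nearby soma probably overwhelms that brake at once. So I expect stutters and pauses, with no steady buzz. Visitors would miss an entire phase.

Extra dendritic load won't recover it, so I'll restore distance with a thin, active cylinder between the soma and a chain of three dendritic cylinders. I'll start at 400 µm by 3 µm, values from just one hand-tuned model, and adjust at our axial resistivity, updating the area correction. If bursts begin immediately, I'll lengthen it. If they vanish, I'll try both longer and shorter, until all three phases match the full model.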